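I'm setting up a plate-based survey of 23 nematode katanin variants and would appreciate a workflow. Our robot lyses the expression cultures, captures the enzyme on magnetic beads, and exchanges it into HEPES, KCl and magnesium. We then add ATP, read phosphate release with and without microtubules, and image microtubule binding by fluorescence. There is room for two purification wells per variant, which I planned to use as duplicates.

Use those two wells for different purification conditions, and replicate from fresh cultures on another plate. Duplicates would faithfully repeat any effect of your nucleotide-free buffers. Such effects can mimic loss of function or conceal abnormal activity, even after ATP is added for the readout.

1. Divide every culture, wild type too, before lysis. Give one well 1 mM ADP during lysis, washing, elution and exchange. Give its neighbour identical buffers lacking nucleotide.
2. Quantify recovery with Bradford reagent, because ADP distorts UV measurements.
3. Balance final ADP between wells. A fortyfold dilution contributes 25 µM.
4. Record specific activity without microtubules and at saturation, plus the ratio. Image binding and release at one ATP concentration.
5. Score against wild type from the matching condition, retaining both scores.

Prioritise defects that appear both ways, and count binding in either well as ability to bind. Run a few variants first, as this behaviour is documented for one ATPase and may differ in katanin.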